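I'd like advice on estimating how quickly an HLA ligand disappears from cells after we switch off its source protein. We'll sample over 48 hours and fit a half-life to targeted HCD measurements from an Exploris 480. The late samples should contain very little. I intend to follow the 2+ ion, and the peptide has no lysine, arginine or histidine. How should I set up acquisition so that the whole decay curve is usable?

The usual approach is to leave the normalized collision energy at 30, which risks losing your late points in the noise and weakening the fit. Your ion's charge exceeds its number of basic residues, and ions like that tend to need less energy. Their optimum is sometimes near 15, even with five fragments required, but yours has to be measured. Before collecting samples, infuse a synthetic copy and test each charge state from 4 to 42. Pick the energy giving the most signal in the fifth strongest fragment, and hold it throughout the time course.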